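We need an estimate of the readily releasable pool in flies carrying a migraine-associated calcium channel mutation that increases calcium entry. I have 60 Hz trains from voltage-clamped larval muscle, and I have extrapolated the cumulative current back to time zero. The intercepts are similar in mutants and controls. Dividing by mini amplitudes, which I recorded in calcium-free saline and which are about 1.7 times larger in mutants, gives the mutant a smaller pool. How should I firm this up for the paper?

Verify the divisor first, because it accounts for your whole difference. Minis from overactive terminals can remain oversized in calcium-free saline, probably through multivesicular release. That alone could make a normal pool look about 40% smaller.

1. For each genotype, find a calcium level at which about 80% of single stimuli fail, using no tetrodotoxin. Try 0.14 mM first, and expect that the mutant may need 0.1 mM or less.
2. At the holding potential used for your trains, stimulate well above threshold until you have about 100 correctly timed responses. Most will be single vesicles.
3. Plot their amplitudes and call the center of the first nonzero peak q.
4. Recalculate each pool as the intercept divided by that genotype's q.

The case for multivesicular minis is indirect, so confirm that a further calcium reduction leaves the peak in place. If both lines share the same q, your pool difference disappears. If the mutant peak stays proportionally higher, larger quanta and a smaller pool become credible.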